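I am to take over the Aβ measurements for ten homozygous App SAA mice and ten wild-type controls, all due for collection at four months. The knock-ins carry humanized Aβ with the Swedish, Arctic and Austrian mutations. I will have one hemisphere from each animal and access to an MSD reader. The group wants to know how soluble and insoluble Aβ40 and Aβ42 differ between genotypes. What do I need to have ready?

The kit matters most. From the epitope map I'd buy 6E10, because the Arctic mutation sits where 4G8 binds. That would get me the less sensitive assay: in brain of this genotype and age, the V-PLEX 4G8 kit outperforms the 6E10 kit, although by how much and why remain unsettled. It also detects mouse Aβ, which I need for the controls. So I'll order 4G8.

For the soluble fraction, I'll homogenize each hemisphere in Tris-buffered saline with protease inhibitors, spin at 100,000 g for one hour at 4°C, and save the supernatant. For the insoluble fraction, I'll homogenize the pellet in 5 M guanidine, 50 mM Tris, pH 8.0, leave it for three hours at room temperature, and clear it at 20,800 g for 20 minutes at 4°C. The first supernatant goes on the plate undiluted, and the guanidine extract goes on at 1:20 in Diluent 35.

I should expect the knock-ins to show lower Aβ40 readings and higher Aβ42/Aβ40 in both fractions. Their Aβ42 should read higher in the insoluble fraction and unchanged in the soluble one. I mustn't write up low Aβ40 as reduced production. The Austrian mutation might really lower it, or 4G8 might bind the knock-in peptide less well, and neither explanation is proven.

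Before comparing absolute concentrations, then, I'll need synthetic Arctic and mouse Aβ40 and Aβ42. I'll add equal amounts to separate aliquots of pooled extract, keeping one aliquot unspiked. Recovery is the rise in the reading divided by the concentration added. If the Arctic and mouse forms recover alike, I'll compare concentrations. If they don't, I'll first try reading each genotype against its own matching peptides.

Either way, I'll list each animal's Aβ42/Aβ40 beside its concentrations, since a detection factor affecting both peptides equally drops out. The 4G8 kit and the four peptides go on today's order.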